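Whenever you nail down an uncertain piece of a model, the movable pieces have to take up the strain.

Consider biologists estimating growth from a family tree of cells. If they freeze a roughly clustered tree and let only its dates move, the growth rate can come out far too high. Possibly, misplaced cells force the model to squeeze divisions into the beginning.

Or consider chemists bouncing neutrons off surface films. They prepare versions with different hydrogen isotopes and demand one structure for all. But material beneath the surface may be detectable in only some versions, perhaps because the isotope changes assembly. Meeting that demand can warp the fitted polymer layer.

In each case, a convenient premise resurfaces as a distorted measurement. Now try this problem.

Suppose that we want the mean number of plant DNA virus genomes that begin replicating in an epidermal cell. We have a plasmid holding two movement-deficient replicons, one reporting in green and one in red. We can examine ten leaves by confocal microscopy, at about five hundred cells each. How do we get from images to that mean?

We must infer a hidden total from a mixture whose composition is uncertain. Dictate the composition, and the total has to compensate. Declaring the colours equal would be our frozen tree, our common structure. Here the error runs downwards, because lopsided mixtures produce fewer two-colour cells. Thirty per cent doubles means 1.2 founders with equal shares, but 2.0 with a one-to-four split.

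And sharing a plasmid does not make replicons equally successful founders. One colour can provide as little as an eighth. So we keep three counts per leaf: green-only, G, red-only, R, and both, B. The fraction of red cells lacking green gives the green mean, ln(1 + B/R). Likewise, the red mean is ln(1 + B/G). Their sum is the founder number, and green's mean over that sum is its share.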